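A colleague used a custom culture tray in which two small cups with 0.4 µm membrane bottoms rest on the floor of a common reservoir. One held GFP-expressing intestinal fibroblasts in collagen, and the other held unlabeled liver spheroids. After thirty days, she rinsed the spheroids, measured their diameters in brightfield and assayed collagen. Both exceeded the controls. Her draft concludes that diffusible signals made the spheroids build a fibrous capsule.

That conclusion could credit the spheroids with a capsule built by intestinal fibroblasts. These cups share a floor just as standing inserts do, and fibroblasts can appear in a neighboring compartment within roughly three weeks. The route is unknown, the evidence is qualitative, and not every lab sees it, so she should check this tray directly.

The essential revision is to stain sectioned spheroids for GFP, paying particular attention to the capsule. Source gel and unexposed spheroids provide the positive and negative controls. Collagen I staining cannot establish origin.

On repeating the run, she should inspect the reservoir, cup walls and spheroids weekly, image before rinsing, and stain the floor and both sides of each membrane for nuclei. An empty cup beside the source can expose crossover, although a clean one cannot clear the occupied cups.

She should report the proportion of affected trays and the effect with and without them. If cells crossed, she can suspend the cups and retest. Capsules forming in filtered conditioned medium would support her explanation. Meanwhile, the draft must say that contact remains possible.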